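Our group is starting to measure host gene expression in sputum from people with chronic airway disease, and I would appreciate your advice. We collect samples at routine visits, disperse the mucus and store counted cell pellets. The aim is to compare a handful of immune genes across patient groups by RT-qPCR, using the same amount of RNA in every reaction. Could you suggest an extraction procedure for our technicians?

The usual procedure homogenises only the human cells, which leaves bacterial DNA in the RNA, probably because intact bacteria shield it from removal. Absorbance then overstates your input, and repeated DNase cleanup sacrifices quality. Have your technicians combine about one million cells with Buffer RLT Plus and mixed 0.5 and 1.0 mm ceramic beads, then vortex for 5 minutes. They should spin at 12,000 × g for 1 minute and only then load the supernatant onto the RNeasy Plus gDNA eliminator, omitting DNase. Testing has been limited, so verify with universal bacterial PCR on RNA that has not been reverse transcribed.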